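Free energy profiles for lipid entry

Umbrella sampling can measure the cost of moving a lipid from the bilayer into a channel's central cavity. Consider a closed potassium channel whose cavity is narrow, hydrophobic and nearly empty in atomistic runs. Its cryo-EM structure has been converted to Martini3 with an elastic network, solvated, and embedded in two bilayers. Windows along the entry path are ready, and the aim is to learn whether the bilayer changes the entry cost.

These windows may sample the wrong state, because the coarse-grained cavity can stay wet, possibly held in shape by the network. Water can both hinder entry and decide whether the bilayer matters.

Compute each profile twice, once wet and once with cavity water removed and excluded. Apply V = ½k(R − r)² only to water beads whose distance r from the cavity centre is below R. Tune R and k until just the cavity dries, and weakly restrain the backbone in both sets.

Compare bilayers within each condition, since their difference may vanish on drying. Evidence comes from one channel, so count water in your windows.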